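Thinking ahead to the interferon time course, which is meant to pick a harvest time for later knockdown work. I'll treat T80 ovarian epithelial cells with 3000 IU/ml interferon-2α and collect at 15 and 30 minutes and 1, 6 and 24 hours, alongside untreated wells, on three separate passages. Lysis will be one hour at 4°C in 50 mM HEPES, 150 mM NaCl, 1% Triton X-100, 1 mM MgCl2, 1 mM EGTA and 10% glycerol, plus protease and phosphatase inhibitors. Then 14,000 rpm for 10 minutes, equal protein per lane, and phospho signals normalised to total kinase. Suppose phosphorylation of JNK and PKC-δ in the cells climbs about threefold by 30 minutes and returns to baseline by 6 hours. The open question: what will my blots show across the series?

The blots should show phospho-JNK and phospho-PKC-δ at roughly three times untreated by 30 minutes and back at baseline by 6 hours, staying there at 24 hours unless a second wave occurs. The 15-minute samples will probably be rising and the 1-hour samples still somewhat raised.

An hour in lysis buffer could flatten the peak if phosphatases stayed active, but cold and inhibitors suppress them, and every sample gets the same handling. Triton at 1% recovers cytosolic and most membrane-associated kinase, and normalising to total corrects for changes in abundance. For these phosphorylation readouts, I'll harvest the knockdowns at 30 minutes.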